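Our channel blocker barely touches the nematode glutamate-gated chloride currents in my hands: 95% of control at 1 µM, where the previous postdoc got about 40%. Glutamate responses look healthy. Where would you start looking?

I'd start with the blocker solution, since healthy glutamate responses suggest the cells and recording are fine. An old stock may have degraded or precipitated, and hydrophobic blockers can disappear into reservoirs and tubing at 1 µM. Make a fresh stock from powder, ideally another lot, dilute it in glass just before use, and keep any DMSO matched at about 0.1%. Run dye through the blocker line to confirm that it reaches the cell.

Next, compare your protocol with the postdoc's raw traces. Many blockers act slowly or need open channels, so the first peak in a brief coapplication can look untouched while the late current or fifth response is strongly blocked. Try two minutes of preincubation followed by repeated glutamate pulses in continuous blocker, measuring both peak and end-of-pulse current. Check the glutamate concentration too, because saturating agonist can mask inhibition even by some noncompetitive blockers. Work near an EC50 you've measured yourself.

The third possibility is that you're expressing a different receptor. GluCl blocker sensitivity can depend strongly on subunit composition and single pore residues, and a failed subunit prep can leave a homomer that responds well to glutamate. Sequence the plasmids, check each RNA or DNA prep, and match the original ratio. If this is the C. elegans α/β pair, ivermectin at the end of a recording is a handy check, since β homomers respond to glutamate but aren't activated by ivermectin. Replace the exposed tubing afterward.

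You can separate most of this in an afternoon. Compare old and fresh stock at 1 and 10 µM using your current protocol, then the longer one, on three or four cells each. If only fresh stock works, it was the solution, and if both work with the longer protocol, it was the application. If neither works, try picrotoxin, provided your receptor is known to be sensitive. Normal block points back to your compound, while weak block means it's time to re-express from the postdoc's original plasmids.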